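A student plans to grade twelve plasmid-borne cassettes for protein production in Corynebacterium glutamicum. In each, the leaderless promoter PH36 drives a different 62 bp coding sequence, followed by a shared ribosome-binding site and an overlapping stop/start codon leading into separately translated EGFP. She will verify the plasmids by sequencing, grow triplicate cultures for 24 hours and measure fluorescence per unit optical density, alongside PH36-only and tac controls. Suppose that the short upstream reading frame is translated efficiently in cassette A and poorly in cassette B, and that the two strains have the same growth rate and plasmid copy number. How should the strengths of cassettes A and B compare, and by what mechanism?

It helps to follow a ribosome along the transcript. Because the message is leaderless, a 70S ribosome starts directly at its 5′ start codon and translates the short upstream frame. In doing so it unfolds the RNA around the shared ribosome-binding site, then terminates at the overlapping stop/start codon. It can reinitiate there on EGFP, or leave the site exposed for another ribosome. More upstream traffic therefore gives more EGFP initiation.

You might worry that the shared site would recruit ribosomes so well by itself that upstream translation would hardly matter. That would require it to stay freely accessible in B and work near capacity without help. Some independent initiation is likely, but it should give B a baseline signal without erasing A's advantage. The different 62 bp sequences could also alter transcription or mRNA lifetime, since they form the start of the transcript. To reverse the order, those effects would have to favour B by more than coupling favours A. Nothing here suggests that, and efficient translation usually protects a message, which would widen A's lead.

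With growth and copy number equal, she should find that A is the stronger cassette, giving more fluorescence per unit optical density than B. The mechanism is translational coupling, through local RNA unfolding and reinitiation, possibly reinforced by greater mRNA stability. EGFP is the same unfused protein in both strains, so the difference reflects how much is made, although it need not be proportional to the difference in upstream translation.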